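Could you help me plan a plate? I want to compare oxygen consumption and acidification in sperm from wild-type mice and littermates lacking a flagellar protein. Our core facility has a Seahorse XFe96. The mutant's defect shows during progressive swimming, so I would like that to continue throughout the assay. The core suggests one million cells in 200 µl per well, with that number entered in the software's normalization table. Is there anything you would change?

Use uncoated wells, titrate around eight million sperm per 200 µl, and normalize to the sperm inside the measuring chamber. Your instrument reads only about 2 µl, so roughly 99% of swimmers go unmeasured. The core's plan would give a weak signal and per-sperm rates around 100-fold too low.

Resuspend the cells evenly in modified Tyrode's medium at 37°C and pH 7.4, with NaCl replacing HEPES and bicarbonate, and include blanks. Allow 12 minutes to equilibrate. Set mixing, waiting and measuring to two, one and three minutes, and average the third through sixth cycles. Then mix and count 10 µl from every well. Divide each rate by (sperm per µl × chamber volume in µl), confirming that volume with the manufacturer.

High density need not force you to tether the cells, because mixing reoxygenates the chamber. However, this starting load comes from one strain on the XFp, so verify full oxygen recovery and steady baselines, and otherwise mix longer or load fewer. Check especially whether the mutants settle, since that would inflate their apparent rates.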